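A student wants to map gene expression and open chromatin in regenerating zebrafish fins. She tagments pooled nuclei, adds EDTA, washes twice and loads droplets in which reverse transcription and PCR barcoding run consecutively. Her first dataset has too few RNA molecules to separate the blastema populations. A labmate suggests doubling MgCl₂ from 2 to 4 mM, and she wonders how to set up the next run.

Washed, tagmented nuclei can apparently still carry Tn5 and loose adapters, so a change made for RNA also affects the chromatin library.

**1. What will doubling magnesium do by itself?**

RNA recovery should rise while the ATAC fraction of reads in peaks (FRiP) falls. Magnesium probably revives leftover Tn5, which attacks DNA exposed by lysis, and loose adapters can act as primers. Transcript counts would reveal neither problem.

**2. How should she assemble and run the reaction?**

She should use 4 mM MgCl₂ and, most importantly, add two suppressors before making droplets. One is 1 µM duplex decoy DNA, unamplifiable by her primers, to absorb Tn5. The other is 0.5 µM adapter-complementary oligonucleotide, blocked at its 3′ end to prevent extension. All concentrations refer to the finished droplet.

A workable base is 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM extra dCTP and 1 µM template-switching oligonucleotide, with enzymes, primers and RNase inhibitor. Changing nucleotides requires retitrating magnesium because they bind it. She should begin with reverse transcription at 42°C for 90 minutes and fill the Tn5 gaps before any denaturation. Longer reverse transcription can also cost FRiP.

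**3. How will she know that it worked?**

Support comes from mouse material, so fins need their own check. She should run one nuclei batch at 2 mM and at 4 mM with no additive, decoy, blocker or both. At equal depth, she wants roughly the FRiP of 2 mM and the RNA UMIs per nucleus of 4 mM. Either additive may suffice. A different Tn5 load or primer design calls for retitration and confirmation that the blocker spares barcoding.

Finally, she should count and discard cross-modality reads using the constant sequence after the barcode. Around half a percent is attainable, but that does not replace FRiP.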